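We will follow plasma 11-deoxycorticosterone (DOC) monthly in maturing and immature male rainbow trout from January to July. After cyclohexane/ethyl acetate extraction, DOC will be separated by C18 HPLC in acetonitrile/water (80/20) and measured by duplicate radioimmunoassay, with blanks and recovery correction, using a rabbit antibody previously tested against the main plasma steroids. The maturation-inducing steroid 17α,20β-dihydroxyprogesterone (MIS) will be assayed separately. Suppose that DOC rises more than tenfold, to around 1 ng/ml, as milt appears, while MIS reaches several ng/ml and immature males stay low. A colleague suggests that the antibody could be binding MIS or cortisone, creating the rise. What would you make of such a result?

Your colleague's suggestion is reasonable to examine, because MIS rises at the same time and in the same fish, so the immature males alone would not expose that interference. The question is whether enough of either steroid could pass both the HPLC step and the antibody's selectivity.

To produce an apparent 1 ng/ml of DOC from, say, 3–5 ng/ml of MIS, you would need roughly 20–30% cross-reactivity even if all the MIS landed in the DOC fraction. If a tenth carried over, the antibody would have to bind MIS better than DOC. Your mobile phase is strong, so I would not assume perfect resolution, but MIS lacks DOC's 21-hydroxyl and 20-ketone and carries an extra 17-hydroxyl. Those are substantial differences for a steroid antibody, and cross-reactivity that large would hardly have escaped testing against the main plasma steroids. At an illustrative 1%, complete co-elution would add only about 0.03–0.05 ng/ml.

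Cortisone can be more abundant, roughly tens of ng/ml in handled fish. However, its additional 11-ketone and 17-hydroxyl make it both a poorer match for the antibody and more polar, so it elutes ahead of DOC. Even 50 ng/ml, with 10% carry-over and 1% cross-reactivity, would contribute about 0.05 ng/ml. The low readings in immature males, which also make cortisone when handled, further argue against much leakage.

I would read this as a real, maturation-associated rise in plasma DOC around the onset of milt production, with cross-reaction contributing a small fraction at most. Quoting the antibody's cross-reactivities and the retention times of the standards should answer your colleague. The result is consistent with a role for DOC in spermiation, although the timing alone does not show that DOC causes it or that the testis is its source.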